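# Drop tests for co-induced polyQ suppressors in yeast

When Q97-GFP and a suppressor are both expressed from GAL promoters in [RNQ+] Saccharomyces cerevisiae, spotting directly from lactate onto galactose gives only scattered colonies, even with Hsp104. After overnight galactose preculture, the same suppressors give uniform growth, while inactive candidates still fail. The scattered colonies appear only with certain genes, so dismissing them as spontaneous escapers loses real hits.

Loss of Rnq1 prion seeds might explain the preculture effect, but this has not been shown. Preculture could instead allow another adaptation or enrich cells expressing less Q97, so uniform spots do not tell you how many of the original cells were protected.

1. Make all transformants freshly from one [RNQ+] stock, including empty-vector and Hsp104 controls. History matters: Mia40 overexpression shifts Rnq1 toward its soluble form, and lack of Rnq1 aggregates increases Q97 resistance.
2. Grow at 30°C in selective minimal medium with 0.67% yeast nitrogen base and 2% lactate.
3. Shift part of each culture to 2% galactose overnight, keeping the rest in lactate. Avoid days of passaging, since soluble Rnq1 rises in galactose even in wild-type cells.
4. Spot tenfold dilutions of density-matched cultures on galactose and glucose plates.
5. Call hits from preinduced spots that outgrow identically treated empty vector. On any direct spots, count scattered colonies against empty vector.
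6. Confirm hits by retransformation and verify that Q97 is still expressed.

Check both routes first with the controls and a candidate. If only preinduction gives uniform rescue and empty vector stays inhibited, adopt it. If direct rescue is already uniform, skip it. If empty vector grows, examine Q97 expression and Rnq1 state. If Hsp104 fails both ways, examine its expression and the induction time. Without this pilot, preinduce overnight.

One workable way to learn whether a hit affects Rnq1 is to express it without polyQ for one and seven days alongside a control. At 4°C, clear detergent lysates for 3 minutes at 800 g, then spin for an hour at 85,000 g. Blot supernatant and pellet for Rnq1.

The preculture effect holds for Erv1, Tim9, Sam50, Sam37 and Hsp104. It is not established for constitutive suppressors, weaker polyQ expression or other toxic proteins. A GAL-Mia40 strain whose Rnq1 is already soluble grows when spotted straight from glucose, but owes much of its resistance to that Rnq1 state. Spot directly, using strains matched for Rnq1 state, when you want to test immediate protection, and preinduce overnight when screening fresh transformants for co-induced suppressors.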